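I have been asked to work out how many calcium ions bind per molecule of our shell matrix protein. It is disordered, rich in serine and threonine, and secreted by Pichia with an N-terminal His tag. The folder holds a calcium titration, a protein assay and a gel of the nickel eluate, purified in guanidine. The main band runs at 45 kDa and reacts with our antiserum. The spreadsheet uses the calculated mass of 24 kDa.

I should establish both ends of that band before calculating anything per molecule. Yeast O-mannosylation can slow a fragment so much that it runs above the intact protein's calculated mass. If this is a fragment, my molarity is wrong and some calcium sites may be missing.

Doesn't the purification at least vouch for the N-terminus? No, tagless pieces can copurify even in guanidine, probably through native histidine clusters. That mechanism is unproven, but I can look for the tag directly.

First I'll mark exposed lysines and arginines, where yapsins might cut, and ask whether a cut could separate the tag from both the likely glycosylated region and any clustered histidines. Then I'll compare anti-His and antiserum blots, checking a stained gel for small pieces that escape blotting.

Edman sequencing matters most. Counting residues from the observed start to the construct's end and multiplying by 110 Da gives an approximate ceiling on the polypeptide mass. The far end needs separate evidence, such as a C-terminally tagged version. Until then, I'll report calcium bound per milligram of possibly truncated material.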